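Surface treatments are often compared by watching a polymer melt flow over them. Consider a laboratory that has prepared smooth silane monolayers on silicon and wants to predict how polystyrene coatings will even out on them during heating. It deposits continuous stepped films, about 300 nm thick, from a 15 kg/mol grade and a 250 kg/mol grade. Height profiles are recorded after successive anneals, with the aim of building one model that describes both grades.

Such a model needs a separate slip length b for each grade. Gentle levelling produces much less slip than dewetting, probably because some chains remain adsorbed, but the remainder need not be small. For polystyrene on amorphous fluoropolymer, b is tens of nanometres only for short chains. Beyond roughly 100 kg/mol it settles near 300–350 nm, a scale set by monomer size times the number of monomers between entanglements. The speed-up at mean thickness h₀ is about 1 + 3b/h₀, so similar slip here would make the long chains level over four times faster than a no-slip model predicts.

Evidence for silanes is thin, so b must be measured. Because slip and low viscosity give similar profiles, anneal an identical film on bare silicon beside each sample. Fit it with b = 0 to obtain v, the surface tension divided by viscosity. Hold v and the thicknesses fixed, and fit only b on the silane using:

∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³]

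Confirm that profiles collapse against x/t^(1/4) and that a second thickness returns the same b.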